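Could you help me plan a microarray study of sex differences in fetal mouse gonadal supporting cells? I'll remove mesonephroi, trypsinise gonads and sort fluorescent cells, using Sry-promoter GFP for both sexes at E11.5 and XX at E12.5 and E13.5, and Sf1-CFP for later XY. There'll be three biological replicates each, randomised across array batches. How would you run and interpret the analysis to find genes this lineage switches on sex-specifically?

Let's draw which cells land in each tube. Sry-promoter GFP marks supporting cell precursors in both sexes. Sf1 is expressed more broadly, so in E12.5 and E13.5 testes we also collect interstitial steroidogenic precursors and fetal Leydig cells, which express it strongly.

How much would that matter? Leydig transcripts are abundant and nearly absent from supporting cells, so even a few percent of Leydig cells could give large fold changes. We would see Cyp11a1, Cyp17a1, Star and Insl3 apparently switching on in the male supporting lineage. The broader population enters only our later XY samples, so it exactly mimics the sex-by-stage interaction we want, and randomising batches cannot separate them.

As planned, then, we would get true Sertoli genes mixed with interstitial genes. We should sort later XY cells with a Sertoli-restricted reporter such as Sox9-CFP, checking for SOX9 or AMH enrichment and Leydig marker depletion. Then we normalise the arrays together, fit sex, stage and their interaction with false discovery control, and select genes that rise from E11.5 in one sex and exceed the other. If we must keep Sf1-CFP, the E11.5 comparison and XX time course remain usable, but later male hits need localisation in tissue before we assign them to supporting cells.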